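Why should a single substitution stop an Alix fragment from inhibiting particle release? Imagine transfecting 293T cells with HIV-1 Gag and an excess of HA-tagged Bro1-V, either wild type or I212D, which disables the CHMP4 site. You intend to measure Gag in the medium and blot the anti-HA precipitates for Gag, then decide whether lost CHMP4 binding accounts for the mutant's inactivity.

A Gag band appears whenever enough complex survives washing. Two contacts can supply it: Bro1 with nucleocapsid (NC), and V with p6. Let N and P mean that each contact holds. If either suffices, the readouts follow.

Full-length Gag gives a band if N or P is true.

Gag without p6 gives a band only if N is true.

Gag without NC gives a band only if P is true.

The first readout cannot establish both contacts, so run all three. Use Bro1-V itself, since isolated Bro1 tolerates I212D for Gag binding. Match inputs and expression, and require wild type to recover each version.

Bro1-V I212D loses p6-deleted Gag, although that comes from blots without quantification, and its retention of full-length Gag is only anecdotal. The likeliest reading is that N is false and P is true. Lost inhibition could then reflect CHMP4, NC or both, and disabling each contact in a matched background would show which is needed.

If your mutant loses a truncation that wild type keeps, do not attribute its inactivity to CHMP4 alone.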